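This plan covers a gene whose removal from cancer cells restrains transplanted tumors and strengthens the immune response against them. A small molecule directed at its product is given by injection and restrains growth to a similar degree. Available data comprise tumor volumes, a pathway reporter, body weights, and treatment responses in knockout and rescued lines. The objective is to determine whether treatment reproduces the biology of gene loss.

We will first list the molecule's other activities, flagging any that damage proliferating cells. Treatment exposes leukocytes and their precursors, which the knockout leaves unedited, and all existing controls can pass while immunity is suppressed. Acriflavine, for instance, can roughly halve an infiltrate that Ago2 loss would triple, yet slow growth equally well without needing adaptive immunity. Support for such reversals is limited and mixed, so direction will be measured here.

The primary analysis will cross each intervention and its control with host type, either intact or Rag2-deficient. Log volume will be modeled on intervention, host and their interaction. Effects will be expressed as R, the ratio of mean intervention volume to mean control volume. Movement toward 1 in deficient animals indicates a requirement for adaptive immunity.

Leukocytes will be quantified as CD45+ cells per milligram, with subsets, near day five to limit size confounding, and again later. If they decline, losses in blood, spleen or treated knockout tumors will indicate action beyond the cancer-cell target.

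Equivalence requires matching host dependence and matching infiltration direction. Otherwise, mechanistic conclusions will rest on genetics.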